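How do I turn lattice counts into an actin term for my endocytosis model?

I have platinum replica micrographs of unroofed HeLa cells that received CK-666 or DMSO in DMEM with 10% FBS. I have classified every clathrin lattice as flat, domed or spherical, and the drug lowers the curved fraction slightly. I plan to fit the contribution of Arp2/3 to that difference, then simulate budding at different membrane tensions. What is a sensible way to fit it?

Hold off on fitting, because that difference probably understates Arp2/3's contribution. Plenty of branched actin survives CK-666 in 2–10% serum. Go back to your micrographs and count the fraction of lattices touching branched networks in each group. Controls should have networks, and most treated lattices should have none.

If branches remain common, repeat with about 18 hours in 0.1% FBS, followed by 4 hours of 200 µM CK-666, still in 0.1%. Recount the branches, then fit against identically starved DMSO cells, since starvation itself favors flat lattices.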